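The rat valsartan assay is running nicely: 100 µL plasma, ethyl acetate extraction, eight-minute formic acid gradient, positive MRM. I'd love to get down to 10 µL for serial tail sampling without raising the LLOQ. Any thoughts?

It's probably achievable, by changing the additive and injecting more of each extract. First run your current LLOQ extract diluted tenfold to see how much signal you need to recover.

1. Try 1 mM ammonium fluoride instead of formic acid in the mobile phase, staying in positive mode. It can raise sartan response about tenfold, though the gain depends on the compound and source. Compare signal to noise for that diluted extract with each additive, flushing between them and widening the acquisition window, as retention will shift.

2. Shrink the preparation. Mix 10 µL plasma with deuterated valsartan and 40 µL of 1% formic acid, extract with 300 µL ethyl acetate, and reconstitute in 30 to 40 µL of about 30% acetonitrile in tapered inserts.

3. Inject more. If you now inject 5 of 100 µL, moving to 15 of 30 µL recovers the whole factor of ten with the same matrix load. Keep the solvent close to your starting gradient strength.

4. If you're still short, move to a 2.1 mm column if yours is wider, retune the source, and compare 436 to 291, 235 and 207 for signal to noise. Negative mode is worth trying if background is the limit.

If fluoride falls short and you already inject most of the extract, you may need microflow or a more sensitive instrument. Alternatively, take 20 to 25 µL at just the late time points.

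Collect about 30 µL blood in anticoagulated capillaries, and avoid milking the tail, which causes haemolysis and dilution with tissue fluid. Sample away from any IV dosing site. Before using animals, confirm 20% accuracy and precision at the LLOQ and recheck carryover and matrix effects.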